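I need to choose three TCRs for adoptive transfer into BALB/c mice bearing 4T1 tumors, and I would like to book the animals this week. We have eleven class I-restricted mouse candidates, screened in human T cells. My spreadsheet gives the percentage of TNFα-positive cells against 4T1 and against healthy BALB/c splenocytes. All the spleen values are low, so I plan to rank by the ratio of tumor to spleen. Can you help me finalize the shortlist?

Retest the candidates on splenocytes with CD107a as the primary readout before choosing any. Your ratio could put a self-reactive receptor first, because such a receptor can give abundant TNFα on tumor and almost none on spleen while still degranulating against both. The likely explanation is that normal cells offer enough antigen for granule release but too little for much cytokine.

1. Make sure all eleven, plus several irrelevant TCRs, are coexpressed with mouse CD8α and CD8β.
2. Give each one wells containing medium, 4T1, and dye-labeled splenocytes, both freshly isolated and cultured.
3. Alongside them, run a known TCR against splenocytes carrying serial dilutions of its peptide. The low doses reveal where each marker stops detecting a response.
4. Include fluorescent anti-human CD107a from time zero to catch its transient exposure. Supply monensin and brefeldin A an hour later.
5. Stop at five hours and stain for viability, human and mouse CD8, mouse TCRβ and intracellular human TNFα. Analyze live, undyed human cells expressing both receptor and coreceptor.
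6. Calculate each marker's net response as the splenocyte value minus the larger of that TCR's medium value and the irrelevant-TCR value on the same targets. As a starting rule, flag any net response that repeatedly exceeds three standard deviations of the negative controls. A CD107a flag stands even with flat TNFα. Do not reuse a TNFα fold cutoff, since the baselines differ.
7. Check borderline flags with MHC class I blockade or deletion.
8. Shortlist only receptors negative for both markers on normal cells, with valid controls, and rank those by tumor response. If fewer than three qualify, take fewer.

I cannot predict how many will drop out, because the evidence covers only a few similar receptors. A flag does not prove that a TCR would harm mice, and those that pass could still recognize other organs, so keep toxicity monitoring in the transfer plan.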